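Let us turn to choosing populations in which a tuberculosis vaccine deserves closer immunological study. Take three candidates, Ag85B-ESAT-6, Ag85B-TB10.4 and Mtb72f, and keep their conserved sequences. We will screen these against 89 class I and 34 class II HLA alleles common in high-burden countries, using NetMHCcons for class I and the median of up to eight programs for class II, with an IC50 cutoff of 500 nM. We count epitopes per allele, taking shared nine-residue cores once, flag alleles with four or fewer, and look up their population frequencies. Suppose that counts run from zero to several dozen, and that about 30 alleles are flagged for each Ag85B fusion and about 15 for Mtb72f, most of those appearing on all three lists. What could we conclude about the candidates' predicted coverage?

We should first ask whether the programs simply give each allele a characteristic count, whatever protein we enter. Some alleles do pass a fixed 500 nM cutoff more readily than others, which probably contributes to the overlap between lists. But if that were the whole explanation, all three candidates would have about the same number flagged, and we see a twofold difference under identical settings. That difference makes sense, since Mtb72f is considerably longer and offers more potential binding peptides, while the other two share Ag85B.

We can therefore conclude that Mtb72f has the broadest predicted allele coverage, with at least five epitopes for about 108 of the 123 alleles (88%), against about 93 (76%) for each Ag85B fusion. Most of its gaps are shared, so switching candidates would seldom fill them. Each person carries several HLA alleles, so these percentages are not the fractions of people protected. Populations in which the shared flagged alleles are frequent should have priority for closer immunological study.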